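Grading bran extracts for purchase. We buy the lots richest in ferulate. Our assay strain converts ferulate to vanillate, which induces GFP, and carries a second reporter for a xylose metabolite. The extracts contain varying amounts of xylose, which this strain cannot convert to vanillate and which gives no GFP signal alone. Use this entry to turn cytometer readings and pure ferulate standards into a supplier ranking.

Reading extracts against pure standards is customary, but a co-substrate that is silent alone can amplify the precursor's signal. Whether xylose does needs checking.

1. Run blank, unsaturating ferulate, xylose and both in biological replicates, because only mixtures reveal amplification.
2. Calculate E = (F_both − F_xylose)/(F_ferulate − F_blank), since independence predicts 1.
3. Cover the extracts' whole xylose range, because small doses can matter.
4. If E departs from 1 beyond replicate scatter, rank by HPLC, since brightness could favor the wrong lot.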